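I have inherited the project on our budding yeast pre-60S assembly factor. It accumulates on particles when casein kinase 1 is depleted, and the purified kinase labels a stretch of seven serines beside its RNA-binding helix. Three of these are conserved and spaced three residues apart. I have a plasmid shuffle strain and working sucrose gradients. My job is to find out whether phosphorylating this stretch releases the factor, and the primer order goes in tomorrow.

What would a healthy seven-alanine strain tell me? Very little. These serines may help grip the particle, so replacing them all could let the factor slip off without phosphate. A smaller mutant might keep its grip, lose the signal and get stuck.

So tomorrow's order must already include subsets. I need alanines at the three conserved sites, overlapping pairs of those, the three plus a neighbour, the other four alone, and all seven. I also need glutamates at the three.

I'll compare growth and gradients with wild type, and the deletion if viable, then pursue whichever mutant is retained most. A real block should also stall rRNA processing. Glutamates should relieve it, though mimics can fail.

Partial and full mutants both go into the kinase assay. If the full mutant takes up less label yet grows better, I'll suspect bypass and check whether it washes off particles at lower salt. That check matters, since the precedent is one protein and the loosened binding was only inferred. My sites could simply be redundant, which is why the seven-alanine construct stays.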